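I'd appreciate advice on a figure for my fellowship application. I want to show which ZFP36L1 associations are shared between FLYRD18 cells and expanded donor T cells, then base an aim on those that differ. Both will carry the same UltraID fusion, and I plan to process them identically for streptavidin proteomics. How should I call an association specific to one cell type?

A quick comparison could mistake failed labeling for lost partners. The standard 50 µM biotin for 10 minutes labels FLYRD18 but gives nothing clear in expanded human T cells, and the explanation remains uncertain. Keep that pulse for the line. After confirming expression, give the T cells 500 µM for 16 hours at 37°C, or 2 to 3 hours if timing matters. Score each cell type against its own UltraID-GFP and no-added-biotin controls. Since the labeling periods differ, present mismatches as candidates and make validating them your aim.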